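A hasty reader of X-ray scattering from muscle embedded in Technovit 9100 resin might conclude that it lacks collagen. Yet embedding can abolish collagen's peaks, for unknown reasons, while those of the muscle filaments persist at reduced spacings. Preparation can favour one component over another, so prominence afterwards is a poor guide to abundance beforehand.

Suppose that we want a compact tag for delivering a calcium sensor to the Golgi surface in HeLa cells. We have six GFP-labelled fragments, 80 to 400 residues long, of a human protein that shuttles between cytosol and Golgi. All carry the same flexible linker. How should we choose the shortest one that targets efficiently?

This choice also rests on a balance between components that processing may treat unequally. Fixation and detergent would correspond to embedding, and bound and free fragment to the two scattering structures, although no common mechanism is implied. Here the probable trouble is extraction of soluble protein. A feeble tag could leave a crisp Golgi image and be selected, only to strand the sensor in the cytosol during live recordings.

A construct can lose most of its targeting and look normal when fixed, even while others look dispersed. Processing can also strip away real localization, eliminating a good candidate. Experience differs among laboratories, so inspect all six both ways, but rank them alive.

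Express them at comparable, near-endogenous levels. Apply 1 µM BODIPY TR ceramide complexed with BSA for 30 minutes at 37°C, wash, and chase for 30 minutes. Collect unsaturated confocal images, outline the Golgi from the dye alone, and calculate its percentage of background-subtracted cellular GFP. Measure 20–30 cells per fragment, and choose the shortest that approaches the intact protein's value.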